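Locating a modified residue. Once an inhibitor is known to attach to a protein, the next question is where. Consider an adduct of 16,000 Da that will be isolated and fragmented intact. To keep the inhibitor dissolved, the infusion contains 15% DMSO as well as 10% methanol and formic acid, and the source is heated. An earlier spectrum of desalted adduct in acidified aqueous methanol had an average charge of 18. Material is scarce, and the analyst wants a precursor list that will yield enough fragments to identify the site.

Weak precursors give weak fragments, so the site assignment depends on where the ions lie in the solvent actually infused. Copying 18+ from the earlier spectrum risks isolating the flank of the envelope. Moving higher, on the reasoning that involatile DMSO must supercharge, could be worse. Between about 5% and 15%, DMSO can reduce charge even in an acid-unfolded protein, with two or three charges lost at the upper end.

Begin by multiplying 18 by 0.85–0.9, which predicts an average near 15 or 16. From m/z = M/z + 1.007, these states lie at 1067.7 and 1001.0, well away from 18+ at 889.9.

The evidence for this factor is narrow and laboratories disagree, so spend a few seconds on a full scan in 15% DMSO with the final source settings. Pick the three adjacent states with the greatest combined intensity, making sure that they include the tallest peak and that neither neighbouring set is stronger. Optimise fragmentation for those precursors, then locate the site from the fragments that carry the added mass.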